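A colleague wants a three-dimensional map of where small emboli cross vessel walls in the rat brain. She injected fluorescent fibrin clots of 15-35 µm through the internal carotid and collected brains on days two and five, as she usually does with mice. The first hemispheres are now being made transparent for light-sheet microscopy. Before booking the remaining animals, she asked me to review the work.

The first collection is at 48 hours, which is very late for small fibrin clots in a rat. They can be undetectable in both vessels and parenchyma within 24 hours, even though clots last for days in mice. Imaging a whole hemisphere cannot recover particles that have gone, so she should expect little or nothing to map.

I would use the next animals for a pilot, collecting immediately and at 1, 3, 6 and 24 hours. These times are untested, and the evidence for rapid loss is thin enough that her own preparation needs checking. The immediate brains will also show whether the label survives her processing.

Each injection should include a low, known number of non-degradable microspheres in another color, checked for compatibility with her solvents. Brains with few or no beads are excluded as failed deliveries. Dividing each clot-to-bead ratio by the immediate ratio estimates the fraction remaining, although fragments can inflate it. She should map fibrin while enough remains. Mapping wall crossing over days calls for beads, and that map will describe beads only.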